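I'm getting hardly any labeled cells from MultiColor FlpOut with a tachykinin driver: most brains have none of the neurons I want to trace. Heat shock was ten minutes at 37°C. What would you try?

I'd lengthen the heat shock first. Ten minutes is at the sparse end, and a driver with few target cells needs more recombination to catch them.

1. Compare 20, 30 and 45 minutes at 37°C in young adult siblings, with about ten brains each. Use empty vials in a water bath, submerged to above the plug's lower edge, because food vials and air incubators warm slowly. A strip of damp paper keeps the flies from drying out.

2. If labeling is present but faint, wait five to seven days before dissecting so the tags can fill fine branches, and give the primaries two nights. The reporters are nonfluorescent, so you need to stain for HA, V5 and FLAG to see every clone.

3. If other neurons label well but yours rarely or never appear, cross the driver to ordinary membrane GFP and co-stain for tachykinin. A peptide driver can miss some cells that make the peptide, and extra heat shock cannot label a cell that lacks GAL4. Weak or absent expression in your targets calls for another driver.

If even the longest shock gives blank brains, check that the flies carry Flp, the reporters and GAL4, and test the antibodies on a known positive. If labeling merely stays too sparse, repeat the shock on consecutive days or try an MCFO version with pan-neuronal Flp, where clones accumulate with age. Choose the condition giving one to three separable target cells per brain.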